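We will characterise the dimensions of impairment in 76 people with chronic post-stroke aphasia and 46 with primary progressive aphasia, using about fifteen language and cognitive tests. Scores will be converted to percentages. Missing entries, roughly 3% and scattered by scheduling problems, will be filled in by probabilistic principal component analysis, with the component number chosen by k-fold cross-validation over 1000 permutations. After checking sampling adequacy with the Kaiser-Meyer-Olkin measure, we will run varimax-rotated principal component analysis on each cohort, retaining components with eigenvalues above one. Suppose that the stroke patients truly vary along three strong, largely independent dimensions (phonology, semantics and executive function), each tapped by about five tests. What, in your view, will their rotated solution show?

The stroke solution should show three clear components corresponding to phonology, semantics and executive function, each with high loadings from its five or so tests and small cross-loadings.

If tests within a domain correlate at roughly 0.6, each block gives an eigenvalue near 3.4, and together they explain about two-thirds of the variance. The remaining eigenvalues would average about 0.4, so the threshold of one should separate them cleanly. Varimax suits largely independent dimensions, and 76 patients are enough for strong factors with this many indicators. The order of the components may vary between samples.

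Imputing with a component model could in principle reinforce the structure later extracted. Here, however, it supplies only about 34 of 1,140 stroke scores, the gaps are scattered for reasons unrelated to impairment, and the model's complexity is cross-validated. The observed 97% will determine the correlations. Any inflation of loadings will be slight, and far too small to create, merge or hide a strong dimension. The analysis is sound for recovering these three.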